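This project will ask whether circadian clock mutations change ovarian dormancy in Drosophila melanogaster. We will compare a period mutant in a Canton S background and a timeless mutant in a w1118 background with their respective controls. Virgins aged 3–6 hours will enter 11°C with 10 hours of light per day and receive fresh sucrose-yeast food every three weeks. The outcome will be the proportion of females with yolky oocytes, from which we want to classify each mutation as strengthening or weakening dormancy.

**Rationale.** A single late comparison could mislead, because the controls themselves change. Canton S is under 10% yolky at week 3, but about half yolky at weeks 1–2 and 6–9, and near 70% at week 12. Incidence in w1118 rises without a trough. A mutation that merely shifted timing could thus appear to alter depth.

**Sampling.** For each genotype, one eclosion cohort will be randomized to dissection at 1, 2, 3, 6, 9 or 12 weeks, with at least four vials of about ten females per date.

**Scoring.** A blinded scorer will record stages, counting any oocyte at stage 8 or later as a positive female. Newly eclosed females and females held one week at 25°C with 12-hour days will be the negative and positive checks.

**Analysis.** We will model incidence by genotype, categorical week and their interaction, allowing for variation among vials. Each mutant will be compared only with its own background.

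**Decision.** The main Canton S contrast will be at the control trough, expected at week 3. The w1118 contrast will use the whole curve. A trough that moves without changing depth will be reported as altered timing.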